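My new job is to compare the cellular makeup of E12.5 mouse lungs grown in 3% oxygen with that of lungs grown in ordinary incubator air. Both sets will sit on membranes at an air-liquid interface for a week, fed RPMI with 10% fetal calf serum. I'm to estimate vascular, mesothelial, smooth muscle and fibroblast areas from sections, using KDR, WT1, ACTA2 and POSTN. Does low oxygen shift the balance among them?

Half of this panel worries me. KDR and WT1 don't reproduce their in vivo patterns after a week in these cultures, even in controls, and ALDH1A2 is no substitute because it fails too. Nobody has put numbers on the mismatch, but I can't assume that stained area means vessel or mesothelium. ACTA2 and POSTN stay much as in vivo, as does EMCN, so I'll add that for vessels.

Before comparing oxygen levels, I'll grow several independent control explants for the full week. I'll process them identically to uncultured E14.5 lungs and lungs from around birth, stain every marker in one run, and score coded slides. Bad E14.5 staining means I troubleshoot my technique. If the older lungs resemble the explants in their departures, I'll suspect age. A marker stays only if it labels its proper structure in both control explants and uncultured lungs.

That may leave me nothing for mesothelium. Unless I can identify it reliably in controls, I'll reserve it for uncultured lungs and limit the oxygen comparison to vessels, muscle and fibroblast matrix.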